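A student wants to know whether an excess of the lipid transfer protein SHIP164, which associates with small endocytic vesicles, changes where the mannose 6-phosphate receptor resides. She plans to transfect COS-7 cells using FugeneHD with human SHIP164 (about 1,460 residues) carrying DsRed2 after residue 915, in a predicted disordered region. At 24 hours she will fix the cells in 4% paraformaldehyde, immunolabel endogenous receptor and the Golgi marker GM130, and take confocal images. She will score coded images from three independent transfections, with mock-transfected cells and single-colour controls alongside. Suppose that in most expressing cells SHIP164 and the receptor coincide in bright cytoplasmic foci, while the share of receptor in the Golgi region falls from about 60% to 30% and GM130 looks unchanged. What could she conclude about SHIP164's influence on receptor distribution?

A fall from 60% to 30% is substantial, and unchanged GM130 argues against Golgi breakdown, so I need to ask what builds the foci. A disordered insertion site should spare SHIP164's fold. However, DsRed2 is an obligate tetramer wherever it sits. Each fusion chain is roughly 190 kDa, so the tag makes assemblies of about 760 kDa carrying four copies of a vesicle-associated protein. Any self-association of SHIP164 could extend these into networks.

Would that happen at her expression level? Roughly 100,000 to a million copies in 2 picolitres gives 0.1 to 1 µM, and DsRed stays tetrameric well below that. Assembly also precedes the hours-long maturation of the red chromophore, so even dim cells offer no escape. Elongated SHIP164 arms of perhaps 20 nm could readily bridge neighbouring vesicles about 50 nm across, and several weak attachments together can hold far longer than one.

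Could that shift enough receptor? It cycles between endosomes and the Golgi over tens of minutes to a few hours, giving perhaps ten rounds during expression. Trapping only about 7% per round would halve the circulating pool. Tag-driven clustering is therefore large enough to explain the whole result, including the colocalisation and normal GM130. Excess SHIP164 might well gather these vesicles by itself, but mock transfection and single-colour controls cannot separate the two explanations. Nor would free DsRed2, which does not bind vesicles.

I would conclude only that this SHIP164–DsRed2 fusion redistributes the receptor into foci. To attribute that to excess SHIP164, she should repeat the experiment with untagged protein detected by antibody, or with a monomeric tag such as mScarlet at the same site, at comparable expression. If the foci and Golgi depletion persist, she can say that excess SHIP164 shifts the receptor away from the Golgi region.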